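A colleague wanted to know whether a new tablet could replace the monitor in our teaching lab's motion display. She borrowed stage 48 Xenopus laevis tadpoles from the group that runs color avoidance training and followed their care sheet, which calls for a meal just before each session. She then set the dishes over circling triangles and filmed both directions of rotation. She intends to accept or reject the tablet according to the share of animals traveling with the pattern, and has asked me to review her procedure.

Repeat the recording after 24 hours without food before judging the tablet. The care sheet suits avoidance training, where tadpoles need food before and during the session in order to learn. This measurement requires them to swim, and full tadpoles often hang still, leaving no direction to record.

The share seen following equals the share that can be scored multiplied by the share of those that follow. If half sit idle, even an excellent display cannot score above one half. Discarding the idle animals would leave her with a smaller sample.

She should move the tadpoles into clean medium a day ahead, since they filter suspended food, and skip every feed, including the one on the morning of filming. She can then score direction in food-free dishes after 15 minutes, reverse the rotation, score 15 minutes later and average the two fractions. Meals resume straight afterward.

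The 24-hour figure rests on practical experience, so she should first confirm in a few dishes that most animals swim and remain healthy.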